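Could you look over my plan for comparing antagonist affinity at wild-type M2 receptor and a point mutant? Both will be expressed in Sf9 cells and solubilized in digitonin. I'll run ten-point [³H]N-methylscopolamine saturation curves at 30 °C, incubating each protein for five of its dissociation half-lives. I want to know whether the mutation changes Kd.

Set the incubation from a long time course. Wild-type binding dissociates as one exponential, yet it crests at about 20 minutes and sinks to a level that lasts from 9 to 21 hours. Half-lives therefore cannot tell you when it has settled. Give the wild type 15 hours.

The mutant may differ, so measure its specific binding near Kd at 20 minutes and 1, 3, 9, 15, and 21 hours. Extend a continuing rise, and repeat cooler if a fall never ends. A fall that levels off is not ongoing inactivation. Compare Kd values measured on each protein's final plateau.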